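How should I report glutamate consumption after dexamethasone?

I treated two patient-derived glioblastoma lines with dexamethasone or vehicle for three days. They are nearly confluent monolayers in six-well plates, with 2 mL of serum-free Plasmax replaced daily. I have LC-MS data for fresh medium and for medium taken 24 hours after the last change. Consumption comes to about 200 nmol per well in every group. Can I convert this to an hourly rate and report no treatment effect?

The natural move is to divide 200 nmol by 24 hours, but 200 nmol is all that 2 mL of 100 µM glutamate contains. Your groups agree because each emptied its well. These cells can do that within about 3 hours, so each feed probably gave a brief pulse followed by some 21 hours near zero. Your roughly 8 nmol per hour is a lower bound, and the real rate could be eight times that or more. Dexamethasone can speed clearance in lines rich in the transporter SLC1A2, which your endpoint could not show.

Run it again, taking medium at 0, 0.5, 1, 2, 3, 6 and 24 hours, with cell-free wells to correct for drift. Fit just the early straight segment. Its fall in µM per hour, times 2 mL, divided by mg of protein, is uptake in nmol per hour per mg. Compare treatments on that value. If removing the last fitted point noticeably changes the slope, sample earlier.

Labs do not all find the same speed of depletion, so use your vehicle curves to verify it.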